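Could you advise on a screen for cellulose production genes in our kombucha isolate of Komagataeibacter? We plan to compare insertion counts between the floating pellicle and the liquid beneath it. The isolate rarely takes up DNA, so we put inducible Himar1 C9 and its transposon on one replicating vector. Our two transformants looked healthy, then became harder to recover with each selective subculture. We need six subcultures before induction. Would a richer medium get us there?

Change the transposase first. Revert position 131 to glutamine, leaving Himar1 E137K, and control it with both an inducible promoter and a theophylline riboswitch. You want the strongest enzyme your isolate can keep for six subcultures.

Richer medium would not stop leaky C9 expression, which can destroy donor plasmids and disrupt essential genes. Such losses compound every generation, whereas lower activity just means inducing more cells.

That cause is an inference, and the evidence for this remedy comes from Chlamydia, so test it. Carry the new strain through at least six selective subcultures beside empty-vector, transposon-only and transposase-only controls. If only the complete construct declines, weaken translation or move to Q131R alone or wild type.

Once it is stable, test the inducers singly and in combination, since theophylline may add nothing. Expand, induce, and count unique transposon-chromosome junctions against an uninduced sample, excluding plasmid reads. Check recurring sites in independent transformants to separate hotspots from early clones. Pool separate inductions until deep sequencing shows a plateau, and then begin your pellicle comparison.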